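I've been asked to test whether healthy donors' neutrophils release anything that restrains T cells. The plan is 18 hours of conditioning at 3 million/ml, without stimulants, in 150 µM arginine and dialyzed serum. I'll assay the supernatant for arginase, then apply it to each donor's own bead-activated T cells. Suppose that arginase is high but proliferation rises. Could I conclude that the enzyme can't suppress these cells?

An alloreaction would be the usual suspect for extra division, but everything here is autologous.

What bothers me is judging a cumulative process from one early sample. An enzyme assay tells me how fast substrate could disappear under ideal conditions, and not how much has gone. Until enough has gone, any quicker influence in the other direction will decide the readout.

For me, that means arginine will still be available at 18 hours, and I can't count on carried-over arginase to exhaust it before the T cells divide. Meanwhile, neutrophils put out a small stimulatory factor within minutes. I'd be acquitting the enzyme before it had time to act.

So no, I couldn't conclude that. A boost is the expected result with 24 hours of conditioning or less, even with high arginase, and suppression takes roughly 48 to 72 hours to prevail. I'll keep the 18-hour sample and add 48- and 72-hour harvests, each with a twin containing 1 mM nor-NOHA throughout, plus an inhibitor-only control. I'll measure the remaining arginine too. If arginase can suppress, the late supernatants should fall below the activated control while their twins stay above it.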